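A small tagged fragment of the yeast prion protein Sup35 is often used to trace its aggregates. Yet it can abolish the size difference between normal and mutant aggregates, possibly by attracting the chaperones that break them up.

Calcium indicators can mislead too. Strong expression of a slow indicator in the mouse dentate gyrus makes the observed neurons more excitable, possibly by buffering calcium. Both probes change the baseline they were meant to report.

Consider a worked case.

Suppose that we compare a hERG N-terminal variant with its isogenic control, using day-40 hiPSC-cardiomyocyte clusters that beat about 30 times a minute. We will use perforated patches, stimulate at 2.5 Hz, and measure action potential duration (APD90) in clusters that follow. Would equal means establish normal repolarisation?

The stimulator, like those probes, intervenes in the activity being measured, and so equal means describe only driven cells. Pacing can erase an APD difference, probably by launching beats before late-diastolic differences arise. Unlike the probes above, it also selects the sample, since long-APD clusters fail to follow fast rates. Both effects favour a false negative.

Make spontaneous APD90 a second prespecified endpoint. Record it first, for 1–2 minutes without holding current, together with take-off potential, upstroke velocity and cycle length. Compare at overlapping cycle lengths if the longer-APD line is slower. Move the paced comparison to 1 Hz and below, and report each line's captured fraction.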